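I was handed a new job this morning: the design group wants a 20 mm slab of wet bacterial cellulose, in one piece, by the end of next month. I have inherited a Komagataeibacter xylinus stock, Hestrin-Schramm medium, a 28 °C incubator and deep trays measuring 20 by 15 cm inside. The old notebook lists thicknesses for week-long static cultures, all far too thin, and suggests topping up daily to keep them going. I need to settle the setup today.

I do need to feed, but what holds the mat up as it gets heavier? If it floats freely, even 1 mm a day can put it under, and a fresh one will start on top. I would be delivering loose sheets.

So the anchor goes in first. I'll secure woven stainless mesh level across the tray, with no sag, and bring the inoculated medium just up to it so the first mat forms among the wires.

Fine mesh tempts me for easy peeling, but on 0.2 mm openings the cellulose would just sit unattached. With 2 mm openings I'd leave more of it behind. I'll order 1 mm. That size has only qualitative support, so I'll note both grip and residue.

My area is 300 cm², and multiplying by 0.1 gives 30 mL, added from above daily once the mat exists. The mesh stays put. At just under 1 mm a day, I should book about a month and leave ample headroom.

I'll measure daily. If I see liquid gaps, I'll check attachment first, then trim the feed if pooling persists. After peeling and washing, I'll slice down through an edge to confirm that nothing slides.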